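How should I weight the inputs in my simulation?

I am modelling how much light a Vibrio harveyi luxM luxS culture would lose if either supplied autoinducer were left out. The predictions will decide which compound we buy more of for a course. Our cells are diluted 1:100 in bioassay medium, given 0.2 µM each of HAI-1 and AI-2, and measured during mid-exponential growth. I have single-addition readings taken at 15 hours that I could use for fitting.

First match your calibration data to the signals present at measurement. By 15 hours, the mutant's own CAI-1 may be assisting HAI-1, so those readings could inflate its early solo effect a hundredfold or more.

Replace additive weights with provisional outputs of 100 for AI-2, 0.1 for HAI-1 and 200 for both. Omitting HAI-1 then halves the light, whereas omitting AI-2 removes nearly all of it, making AI-2 your priority. Evidence across labs is inconsistent, so measure all three conditions and vehicle at your course's read time before ordering.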